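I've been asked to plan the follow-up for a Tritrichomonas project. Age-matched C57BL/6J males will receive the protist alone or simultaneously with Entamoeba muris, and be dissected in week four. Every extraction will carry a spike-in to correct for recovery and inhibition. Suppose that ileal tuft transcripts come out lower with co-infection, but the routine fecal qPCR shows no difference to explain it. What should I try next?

I could blame PCR inhibitors, but the spike-in already accounts for those. What bothers me more is that even a perfect assay would describe only what the animal expels. The fraction of a community that gets expelled needn't be fixed, and members sheltering near a surface might dwindle without leaving much trace downstream.

So a flat fecal result wouldn't tell me that the ceca hold equal populations. If I assumed that it did, I'd overestimate the burden in the co-infected mice relative to the others, and start ordering cytokine panels to explain a discrepancy created by my sampling.

That is a real risk with this pair of protists. Cecal Tritrichomonas can be reduced while fecal copies are not, and ileal Pou2f3 and Sucnr1 follow the cecal figure. Retention in mucus is a plausible reason, though unproven. I'm tempted to sample the ileum itself, but qPCR there fails too often. Measuring cecal succinate wouldn't settle it either, because it can stay high when the tuft response has weakened.

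My next assay will be cecal qPCR, which means freezing those contents at the original dissection. I'll extract about 150 mg per mouse, bead-beating on either side of five minutes at 95°C, and plot transcripts against copies. If the groups share a line, I'll write that the weaker response was associated with lower cecal burden. If they differ at matching burdens, I'll move on to metabolism and suppression.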